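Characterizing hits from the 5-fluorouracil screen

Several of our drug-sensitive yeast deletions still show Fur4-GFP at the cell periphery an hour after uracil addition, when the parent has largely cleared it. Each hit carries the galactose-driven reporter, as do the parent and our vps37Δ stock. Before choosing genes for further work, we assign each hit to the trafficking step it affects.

1. Induce with galactose for 90 minutes and repress with glucose for 20. Avoid a routine cycloheximide chase, because the drug can suppress Fur4 recycling and make a sorting mutant look normal.
2. Verify that suppression in vps37Δ, since the evidence covers only a narrow set of conditions. Withdraw carbon for an hour, then supply glucose with or without 0.1 mg/ml cycloheximide. Within another hour, peripheral signal and uracil uptake should recover only in untreated cells.
3. Give freshly induced and repressed hits and parent either 40 µg/ml uracil or cycloheximide. Both provoke endocytosis, but only uracil allows return. Uracil alone cannot separate slow entry from repeated return.
4. Follow images and uptake for up to two hours. Plot percent initial uptake in cycloheximide on a log axis against time, because the slope estimates internalization rate.
5. Classify shallower slopes than the parent's as impaired internalization. Classify delays confined to uracil as probable increased recycling, although a slight entry defect remains possible.
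6. Because the triggers differ, support recycling assignments by checking for normal surface ubiquitination and no added 5-fluorouracil sensitivity in an ESCRT mutant background.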